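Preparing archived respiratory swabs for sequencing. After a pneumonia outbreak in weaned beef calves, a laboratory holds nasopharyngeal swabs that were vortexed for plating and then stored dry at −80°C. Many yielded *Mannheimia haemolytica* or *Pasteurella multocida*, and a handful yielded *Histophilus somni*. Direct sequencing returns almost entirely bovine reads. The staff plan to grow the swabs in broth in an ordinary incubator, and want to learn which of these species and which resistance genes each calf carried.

A quick harvest at the end of total growth could report *H. somni* as absent from calves that carried it. The error would seem plausible, because the organism normally receives CO₂ and supplements. Yet it can increase from swabs in aerated broth, for reasons not established. It simply peaks late, at around 14 hours along with *P. multocida*, whereas *M. haemolytica* levels off near 8 and total 16S near 10. Timing must therefore come from each species' own curve.

1. Choose culture-positive and culture-negative swabs for every target.
2. Place each head in 14 mL of brain heart infusion containing 1% glucose. Incubate at 35°C with vigorous stirring and an air-permeable seal.
3. Collect a pellet from 1 mL at time zero and at two-hour intervals from 8 until at least 16 hours.
4. Measure each species and 16S by qPCR. Equal DNA inputs give relative shares. For copies per milliliter, multiply copies per reaction by total DNA recovered, then divide by DNA per reaction and by the volume pelleted.
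5. Draw separate curves for each species' positives and negatives. A combined median follows the negative majority and may decline while an uncommon target rises.
6. Harvest the remaining swabs when the targets are jointly highest in positives, confirming separation from negatives.
7. After sequencing, divide the bases assigned to each species by its genome size to obtain coverage. At only a few-fold coverage, an undetected resistance gene may still be present.
8. Set a read cutoff for each species and validate it on different samples, since the data used to choose a cutoff will flatter it.

The evidence for these hours is slight, especially for *H. somni*, so the local curves take precedence. Broth growth also alters community proportions, which rules out estimates of original abundance, and it serves *Mycoplasma bovis* poorly.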